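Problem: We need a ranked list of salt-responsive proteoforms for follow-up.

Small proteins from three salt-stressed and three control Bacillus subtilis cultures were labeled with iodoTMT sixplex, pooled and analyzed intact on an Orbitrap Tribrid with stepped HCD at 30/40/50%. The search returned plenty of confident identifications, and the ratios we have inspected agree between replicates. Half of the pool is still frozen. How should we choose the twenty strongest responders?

Rerun the pool before ranking, with two MS2 scans per precursor: CID at 25% normalized energy for identification and HCD at 80% for reporters. Intact proteoforms release reporters poorly at sequencing energies, so your current method may give all six channels for only a quarter of cysteine-containing identifications. Strong responders can be missing even though the available ratios look right. Expect roughly twice as many quantified proteoforms, although completeness will still be only about 60%. These estimates come from one instrument, so count your own. Rank only cysteine-containing proteoforms with all six reporters.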